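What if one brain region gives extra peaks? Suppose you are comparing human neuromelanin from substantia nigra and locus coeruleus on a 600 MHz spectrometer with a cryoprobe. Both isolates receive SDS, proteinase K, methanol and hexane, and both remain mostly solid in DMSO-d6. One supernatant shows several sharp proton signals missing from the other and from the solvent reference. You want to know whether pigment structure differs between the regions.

The extra signals may come from separate soluble compounds. Washed neuromelanin can give first-extract peaks that vanish on re-extraction, and some occur only in certain preparations. A more sensitive probe cannot correct this, because the bias arises when a small fraction of the solid dissolves. A solvent reference cannot expose it either.

1. Retain both pellets and extract each three times in total, using fresh DMSO-d6 and 48 hours of very slow stirring per round.
2. Centrifuge each time, and keep every supernatant separate.
3. Acquire all spectra identically, with water suppression and an internal standard.
4. Discount peaks found in a tissue-free blank exposed to the same tubes and reagents.
5. Express the remaining integrals relative to dolichol at 5.1 ppm, and keep extracting while those ratios change.

A peak that washes out is separable, but may still originate in the tissue. One that persists is not thereby shown to be covalently bound. If the whole spectrum fades evenly, rely on diffusion spectroscopy of the first extract. Otherwise, compare the regions using later extracts with settled ratios.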